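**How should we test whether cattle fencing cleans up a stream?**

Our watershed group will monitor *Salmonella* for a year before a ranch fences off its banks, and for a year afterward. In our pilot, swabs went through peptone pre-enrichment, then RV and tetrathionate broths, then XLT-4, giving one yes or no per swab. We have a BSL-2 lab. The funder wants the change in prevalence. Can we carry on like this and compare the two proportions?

Add a direct XLT-4 streak of every pre-enrichment, starting with your first baseline swab. RV (Rappaport-Vassiliadis) and tetrathionate can both come up empty when the culture that fed them contains viable *Salmonella*. Their recovery can sag for months, so a bad spell after fencing would look like success, while one before it could hide a real benefit.

Give each swab 20–24 hours of shaking at 42°C in 100 mL buffered peptone water with novobiocin at 40 mg/L. Then streak your direct plate, and pipette 0.1 mL into 10 mL RV and 1 mL into 10 mL tetrathionate. Streaking that day avoids storage losses, but refrigerate the pre-enrichment if you have to wait.

Incubate the broths for 20–24 hours, with tetrathionate at 37°C and RV at either 37°C or the standard temperature near 42°C. Stick with your choice. If you can supply modified semisolid RV for both years, put 0.1 mL pre-enrichment on that too, for 20–24 hours at 37°C.

Next, give each broth and any spreading growth its own XLT-4 plate. All plates go at 37°C, with readings at 24 and 48 hours. Purify as many as three suspects and verify them by PCR or agglutination. One confirmed isolate makes the swab positive. "Not detected" requires every route to be negative, the direct streak included.

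Keep a column for each route, and work out this fraction monthly:

Missed share = positives that neither broth found / all positives.

Then compare matching months before and after fencing, with and without the extra positives. A decline seen only in the broth data may be a recovery problem. Never add a route midway, since that would confound the comparison.

The evidence for this is limited, and your gain may differ with RV at 42°C or with plain pre-enrichment at 37°C, where competitors may overrun direct plates. Your monthly fraction will show what it adds locally.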